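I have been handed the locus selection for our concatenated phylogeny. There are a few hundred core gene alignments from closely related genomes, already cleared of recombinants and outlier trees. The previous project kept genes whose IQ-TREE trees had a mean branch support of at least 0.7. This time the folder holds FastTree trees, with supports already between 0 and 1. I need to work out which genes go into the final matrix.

Ordinarily I would reuse 0.7, but FastTree's SH-like supports run so far above IQ-TREE's SH-aLRT values that nearly everything could pass where only about half should. I will therefore rebuild each tree with `iqtree2 -s ALIGNMENT -m MFP -fast -alrt 1000 -T 1`, average its internal supports with zeros included, divide by 100, and then apply 0.7. Keeping FastTree would mean calibrating a higher cutoff against IQ-TREE's decisions. Evidence on the size of the gap is narrow, so I will compare how many of my own genes pass under each program.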